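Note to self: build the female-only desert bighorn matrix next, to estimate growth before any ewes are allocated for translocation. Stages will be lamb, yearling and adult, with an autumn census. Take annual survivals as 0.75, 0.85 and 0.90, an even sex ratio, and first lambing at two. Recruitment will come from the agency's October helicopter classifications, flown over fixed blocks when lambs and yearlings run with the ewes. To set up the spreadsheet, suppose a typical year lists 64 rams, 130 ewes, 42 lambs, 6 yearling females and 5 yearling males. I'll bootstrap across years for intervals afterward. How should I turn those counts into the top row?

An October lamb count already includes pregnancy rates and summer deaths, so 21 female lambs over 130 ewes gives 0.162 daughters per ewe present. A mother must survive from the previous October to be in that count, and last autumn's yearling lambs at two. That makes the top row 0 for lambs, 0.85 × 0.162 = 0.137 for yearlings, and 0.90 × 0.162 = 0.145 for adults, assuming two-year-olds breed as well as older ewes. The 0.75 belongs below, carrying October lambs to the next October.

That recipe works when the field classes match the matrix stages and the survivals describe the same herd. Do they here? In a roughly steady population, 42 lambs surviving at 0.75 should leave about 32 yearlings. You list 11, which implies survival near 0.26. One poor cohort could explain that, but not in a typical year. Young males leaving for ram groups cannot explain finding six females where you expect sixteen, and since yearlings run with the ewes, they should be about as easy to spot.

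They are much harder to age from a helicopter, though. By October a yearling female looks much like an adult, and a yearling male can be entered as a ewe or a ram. What, then, is in the 130? If your survival figure holds, it could include about ten yearling females and as many as ten yearling males, none of which has lambed. Dividing by all of them and multiplying only by breeders risks understating recruitment by up to about 15 percent, and bootstrapping would carry that bias into every replicate.

The error may differ between flights, but moving animals between the yearling and ewe columns cannot change their sum of 141. Dividing 21 female lambs by that sum gives 0.149. To recover the right number of lambs, the model has to multiply this by adults plus yearlings of both sexes, which at an even sex ratio means adults plus twice the yearling females. The doubling falls in the lamb column, because surviving lambs will be the yearlings in next October's pool, although they bear nothing themselves.

Enter 2 × 0.75 × 0.149, 0.85 × 0.149 and 0.90 × 0.149, or about 0.223, 0.127 and 0.134. The counts alone cannot exclude poorer survival, so have some groups aged from the ground before any ewes are moved.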